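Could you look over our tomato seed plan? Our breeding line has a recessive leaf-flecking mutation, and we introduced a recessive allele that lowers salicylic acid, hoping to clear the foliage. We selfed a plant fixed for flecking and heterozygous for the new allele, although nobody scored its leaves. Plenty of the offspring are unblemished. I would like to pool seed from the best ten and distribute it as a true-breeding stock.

Pooling now could give you a stock that flecks again. A normally recessive allele can suppress lesions in one copy, as sid2 does in Arabidopsis atips1. If yours does, about three quarters of the family will be unblemished, and two thirds of those will be heterozygous.

That needs testing in your tomato. Genotype flecked and unblemished siblings, and compare the heterozygotes with the original flecking line at the same age under the same conditions. Harvest each plant separately, and pool only seed from confirmed double homozygotes.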